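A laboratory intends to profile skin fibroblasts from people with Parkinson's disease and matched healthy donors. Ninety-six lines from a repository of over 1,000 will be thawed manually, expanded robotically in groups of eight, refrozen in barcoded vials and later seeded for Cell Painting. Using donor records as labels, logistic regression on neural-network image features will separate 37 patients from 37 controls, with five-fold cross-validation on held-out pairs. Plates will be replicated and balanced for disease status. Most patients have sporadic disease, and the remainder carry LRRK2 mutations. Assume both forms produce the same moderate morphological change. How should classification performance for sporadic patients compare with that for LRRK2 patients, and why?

I'll start with what the classifier sees, which is morphology and a patient or control label. It has no knowledge of genotype. If both forms shift the features in the same direction by the same amount, every patient helps teach the same boundary. The sporadic majority therefore gives sporadic cases no inherent advantage, and having a defined mutation gives LRRK2 cases none either.

Could the labels be wrong? Manual thawing from a large repository allows mix-ups, and later barcoding would preserve an earlier error. I can size that roughly. If a true AUC were 0.75 and 5% of each class carried the wrong disease label, the measured value would fall to about 0.725, with some further loss from noisier training. Erasing the signal would take widespread errors, and a systematic subgroup gap would need errors concentrated in one group. Nothing here suggests either. One wrong line would count for more in the small LRRK2 group, so genotyping against donor records is worthwhile, but it doesn't change my expectation.

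I also wonder about expansion in groups of eight, since balancing the assay plates cannot undo differences acquired earlier. To favour one subtype, its lines would have to cluster in particular expansion groups, with effects that survive refreezing and rival the disease change. That is easy to check in the records, but I have no reason to assume it happened.

I therefore expect similar, moderately above-chance performance for sporadic and LRRK2 patients, provided background variation between donors is comparable. The difference will be in precision. With, say, eight LRRK2 patients, each fold would hold only one or two, and even their pooled AUC could be uncertain by roughly 0.2 either way. I would compare the subgroups using pooled held-out donor scores, and treat a modest gap in either direction as compatible with the same underlying change.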